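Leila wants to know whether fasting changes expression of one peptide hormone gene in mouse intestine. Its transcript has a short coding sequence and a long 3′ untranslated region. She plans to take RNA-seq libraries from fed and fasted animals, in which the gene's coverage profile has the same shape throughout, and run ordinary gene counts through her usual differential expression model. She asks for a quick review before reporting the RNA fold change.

Her plan is sound. A short peptide gene with a long untranslated tail does deserve a second look when it is being ranked against other genes. Some such genes have far deeper coverage in the tail than in the coding sequence, and whole-transcript abundance then places them near the top even though little or no peptide is detected.

Leila, however, is comparing a gene with itself, and its coverage has the same shape in every sample. Suppose the tail multiplies its count by some factor k. That factor applies equally to fed and fasted mice, so the ratio is (k × fasted) / (k × fed), and k cancels. This holds whatever produces the extra reads. Restricting her counts to the coding sequence would estimate the same change from fewer reads, with more noise. Her claim also concerns RNA, so it requires no peptide assay.

She should count reads across the whole gene, normalize the libraries as usual, fit the model to her biological replicates, and report the fold change with its confidence interval.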